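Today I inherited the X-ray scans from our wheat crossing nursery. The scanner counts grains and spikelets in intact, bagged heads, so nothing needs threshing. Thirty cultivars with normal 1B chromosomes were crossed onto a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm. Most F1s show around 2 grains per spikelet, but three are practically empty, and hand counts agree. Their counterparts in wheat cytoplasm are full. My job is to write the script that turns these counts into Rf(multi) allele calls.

A simple cutoff would label those three as nonrestoring, but even a perfect count only describes the F1 plant. In this cytoplasm, a 1BS that gives almost no grain in the F1 can restore normally one backcross later, with no change in dose. The full counterparts implicate the cytoplasm without locating the fault on 1BS. My script must therefore return "unresolved" for empty F1s.

To resolve them, I need another generation. I will pollinate those F1s with the 1RS.1BL maintainer and use markers to keep the progeny with 1B + 1RS.1BL, which should be about half. Their intact 1BS can only have come from the cultivar. I will scan bagged heads from each plant, together with a single-dose restorer, the sterile tester and wheat-cytoplasm controls.

Counts near the single-dose check, roughly 2 grains per spikelet, will earn a "functional" call. I think that outcome is likeliest, although the evidence is limited and the cause is unknown. The script will allow "nonrestoring" only after sterility persists through further backcrosses and with a second tester.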